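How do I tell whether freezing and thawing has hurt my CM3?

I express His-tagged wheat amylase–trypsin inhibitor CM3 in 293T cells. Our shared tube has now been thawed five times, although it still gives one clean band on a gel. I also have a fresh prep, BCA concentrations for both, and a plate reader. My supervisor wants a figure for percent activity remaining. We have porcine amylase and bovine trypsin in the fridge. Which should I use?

Best answer: I would order α-glucosidase. Despite its name, CM3 from human cells can fail to inhibit either of your enzymes, as can 0.19, CM1 and CM3 from Pichia. Your fresh prep could score zero, leaving nothing to compare against. α-Glucosidase inhibition is the best-supported activity for 293T-derived CM3, though the evidence is thin, so test the fresh prep first.

Incubate 50 µL of yeast enzyme (about 0.1 U/mL in 100 mM phosphate, pH 6.8) with 50 µL of each CM3 dilution for 10–15 minutes at 37 °C. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes. After subtracting no-enzyme slopes, inhibition is 1 − (rate with CM3 / rate with matched buffer). Remove or match any imidazole, Tris or glycerol, since these can interfere.

You need to see dose-dependent inhibition by fresh CM3, inhibition by acarbose, and none from a mock purification. Your figure is then 100 × IC50(fresh) / IC50(thawed). If the fresh prep does nothing, try α-glucosidase from another source before blaming the protein.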